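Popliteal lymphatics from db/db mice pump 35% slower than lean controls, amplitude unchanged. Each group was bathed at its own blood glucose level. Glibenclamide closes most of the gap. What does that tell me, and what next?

It suggests that KATP channel activity is slowing the pacemaker, but the bath glucose alone could explain that. Glucose in the low 20s mM can slow even healthy mouse popliteal lymphatics through KATP channels, by about as much as you see, whereas 15 mM or less has little effect. Because genotype and bath glucose changed together, you can't yet attribute the slowing to diabetes. Glibenclamide may also speed up any slow vessel, so check whether lean controls respond much less.

I'd next test both genotypes at both glucose levels, say 5 and 25 mM or your measured values, with mannitol added to the low-glucose bath to match osmolarity. Include ordinary low-glucose buffer to reveal any osmotic effect, though that is less likely in these vessels. Equilibrate in that buffer, and run time controls, since prolonged mannitol may not be inert. Hold pressure at about 3 cmH2O, allow 30 minutes per condition, balance the order, and count mice as your replicates. Slowing that follows glucose is an acute metabolic effect, slowing that mannitol reproduces is probably osmotic, and a gap that persists in identical baths points to a lasting change in the vessel.

Then compare glibenclamide with vehicle in both groups under matched conditions, at about 1 µM, since off-target effects grow at 10 µM and above. A pinacidil concentration-response curve in low glucose will show whether db/db vessels are more sensitive to channel opening. If the gap persists, try 100 µM L-NAME to see whether NO is driving the channels. Membrane potential recordings or smooth muscle Kir6.1 deletion would provide firmer evidence later.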